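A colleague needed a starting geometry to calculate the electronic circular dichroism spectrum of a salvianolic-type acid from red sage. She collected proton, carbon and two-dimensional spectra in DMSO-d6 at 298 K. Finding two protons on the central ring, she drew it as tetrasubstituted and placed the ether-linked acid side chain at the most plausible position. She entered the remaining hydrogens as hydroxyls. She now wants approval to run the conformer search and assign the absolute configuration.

**Review**

The calculation should wait until the proton count is secure. It takes connectivity as given, and the wrong isomer can still produce a persuasive curve.

For this family, DMSO-d6 gives only a minimum number of C–H protons. An oxymethine and an aromatic proton near the ether can become too broad to see in an otherwise crisp spectrum. A trisubstituted ring then looks tetrasubstituted. Her carbon and HSQC data offer no safeguard, since those signals can be lost as well. I recommend the following work.

1. Establish the formula by high-resolution MS. Calculate missing H = formula H − observed C–H − exchangeable H, leaving out hydroxyls drawn merely to reach the total.
2. Reintegrate against a sharp one-proton peak and pair up the couplings. An aromatic doublet of doublets of about 8 and 2 Hz points to a meta proton, visible or otherwise.
3. Add a few microlitres of D2O to the existing sample, reacquire and recount. This matters most. It is natural to check only which OH and COOH peaks disappear, but she must search for peaks that emerge and include broad ones. A single new aromatic proton would overturn her drawing.
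4. If carbons or correlations are still absent, run HSQC and HMBC at about 328 K and take the carbon shifts from the cross-peaks.
5. Should broadening persist, try methanol-d4 or acetone-d6 and use whichever conditions reveal the most.
6. Then assign the rings and join the units by HMBC. Where nothing correlates across the ether, look for a NOESY contact between the oxymethine and a ring proton.

Experience with this remedy is limited, so the D2O volume and temperature may need adjusting as she compares spectra. The conformer search can begin when all atoms are accounted for and no coupling lacks a partner.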